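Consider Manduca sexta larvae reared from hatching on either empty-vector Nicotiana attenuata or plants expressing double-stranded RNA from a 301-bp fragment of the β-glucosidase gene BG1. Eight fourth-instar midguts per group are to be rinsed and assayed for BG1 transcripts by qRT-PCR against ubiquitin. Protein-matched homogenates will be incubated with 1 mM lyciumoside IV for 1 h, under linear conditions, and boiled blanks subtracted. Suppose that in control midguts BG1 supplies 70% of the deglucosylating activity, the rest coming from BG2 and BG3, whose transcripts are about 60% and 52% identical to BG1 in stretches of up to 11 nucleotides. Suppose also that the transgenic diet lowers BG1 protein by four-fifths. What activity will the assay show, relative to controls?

Let's start with what we are borrowing. A homogenate assay takes its logic from purified enzymes, where rate is proportional to enzyme amount and nothing else supplies activity or product. Our material is a gut that was full of leaf, so could plant glucosidases or leftover diterpene glycosides interfere? They would have to contribute a sizeable share of the signal. Rinsing removes most of the food, boiled blanks account for product already present, and the stated linear conditions give us proportionality. Any remaining contribution should be small.

We are also borrowing feeding RNAi from animals such as nematodes, which take up double-stranded RNA readily. Caterpillars often respond poorly, but here we are given an 80% loss of the protein itself, so delivery has worked. Could the silencing extend to BG2 and BG3? If both fell as far as BG1, we would see 20% of control activity, which would be a substantial change. However, efficient cleavage generally needs a near-perfect match over roughly 19 to 21 nucleotides, and our longest shared stretch is 11. Short seed matches can cause modest repression, but even a 10% loss of both enzymes would shift our result by only three percentage points.

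So we can simply add the contributions. BG1 retains one-fifth of its original 70%, giving 14%, while BG2 and BG3 still supply 30%. We should see about 44% of control activity, a 56% reduction, with roughly two-thirds of the remaining activity coming from BG2 and BG3.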